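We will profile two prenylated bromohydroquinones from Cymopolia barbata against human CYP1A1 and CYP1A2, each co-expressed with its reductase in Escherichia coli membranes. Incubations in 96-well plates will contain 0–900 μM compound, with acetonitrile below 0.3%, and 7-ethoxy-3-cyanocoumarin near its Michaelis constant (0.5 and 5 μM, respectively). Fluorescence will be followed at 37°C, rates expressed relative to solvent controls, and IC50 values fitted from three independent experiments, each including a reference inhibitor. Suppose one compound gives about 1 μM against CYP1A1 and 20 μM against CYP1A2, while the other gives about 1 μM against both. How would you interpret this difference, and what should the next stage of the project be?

The tenfold difference in substrate concentration does not undermine the comparison, because each enzyme is working near its own Michaelis constant. For competitive inhibition, Ki would be about half the IC50 in both assays. Even a twofold error in either Michaelis constant would fall far short of explaining a twentyfold separation.

Hydroquinones can oxidise to quinones, divert electrons from the reductase or interfere with fluorescence, any of which could mimic inhibition of the P450 itself. However, both assays use the same reductase and detect the same product, so these effects should be broadly similar in each. The first compound leaves CYP1A2 almost fully active at a concentration that halves CYP1A1 activity, which argues strongly against a general artefact. The second compound lacks that internal check, although substantial optical interference at 1 μM is unlikely.

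These lipophilic compounds may also partition into membranes or precipitate near 900 μM. Precipitation at the top doses should barely affect midpoints of 1–20 μM. Unequal membrane loading could shift the free concentration, but it would have to do so twentyfold while leaving the related compound equally potent in both assays, which is improbable.

I would interpret the first compound as roughly twentyfold selective for CYP1A1, and the second as a potent inhibitor of both enzymes. The structural difference between them is probably tolerated by CYP1A1 but poorly accommodated by the narrow, planar active site of CYP1A2.

Next, determine Ki and inhibition mode by varying substrate, and preincubate with and without NADPH to look for time-dependent inactivation. Include a cytochrome c reduction assay and a product fluorescence check, particularly for the second compound. Then profile CYP1B1 and the major drug-metabolising P450s. If selectivity holds, take the first compound forward as the lead, with the second as comparator, and test whether it suppresses CYP1A1 activity and benzo[a]pyrene activation in cells at non-toxic concentrations without inducing the enzyme through the aryl hydrocarbon receptor.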